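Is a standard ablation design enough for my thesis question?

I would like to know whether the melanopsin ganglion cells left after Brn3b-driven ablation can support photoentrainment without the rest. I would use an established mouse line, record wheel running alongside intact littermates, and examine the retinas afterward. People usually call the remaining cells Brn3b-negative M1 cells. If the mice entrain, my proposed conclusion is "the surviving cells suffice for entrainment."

Surviving Brn3b-driven ablation does not show that a cell is independent of Brn3b. The M1 cells that project to the suprachiasmatic nucleus survive it, yet they shrink when the gene is deleted from melanopsin cells in the embryo. That matters when someone omits them from a knockout analysis or uses them as an unaffected reference.

Your conclusion concerns what the survivors can do, and ablation is a valid test of that. It holds whether they contain a little Brn3b or none, so you need no expression assay or conditional knockout to support it.

Record both groups under the same light cycle and look for activity that stays locked to it. Shift the schedule to see whether the rhythm follows. Then release the mice into constant darkness and check that their onsets continue from the previous phase, which separates entrainment from simple suppression of running by light. Use your histology to verify that the targeted cells are gone.

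If the ablation worked and the mice entrain, keep your conclusion exactly as written.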